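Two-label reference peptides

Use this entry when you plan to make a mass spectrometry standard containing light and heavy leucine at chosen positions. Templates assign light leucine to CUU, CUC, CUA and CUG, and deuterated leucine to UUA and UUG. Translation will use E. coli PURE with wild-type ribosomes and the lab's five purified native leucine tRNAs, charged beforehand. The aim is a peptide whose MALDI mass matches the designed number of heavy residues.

1. Check where the labels divide. Native tRNAs cause trouble in PURE when codons differing only at the third position, such as CUA and CUG, need different residues. Such designs call for five unmodified transcripts and mS12 ribosomes, since replacing only the broad wobble readers leaves extra sharing. Here the two groups differ at the first position and show very little cross-reading, so the native stocks are suitable.

2. Charge Leu(CAG), Leu(GAG) and Leu(UAG) with light leucine. They share some codons, but all deliver the same label.

3. Separately, charge Leu(CAA) and Leu(UAA) with deuterated leucine. Either one reading UUA gives the intended residue.

4. Confirm charging by MALDI and combine equal charged amounts, so that neither group runs short.

5. Leave free leucine and leucyl-tRNA synthetase out of the reaction, to prevent spent tRNAs from being recharged with the other label.

6. Translate on the usual wild-type ribosomes for 30 minutes at 37 °C, confirm the expected mass, and aliquot the standard.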